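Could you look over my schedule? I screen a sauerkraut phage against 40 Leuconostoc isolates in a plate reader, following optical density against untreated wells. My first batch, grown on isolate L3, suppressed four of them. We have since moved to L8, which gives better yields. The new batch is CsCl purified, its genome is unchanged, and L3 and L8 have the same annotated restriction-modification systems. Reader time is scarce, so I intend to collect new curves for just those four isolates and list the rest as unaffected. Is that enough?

Book time for all 40. Your first screen describes the phage as made by L3. A different producer can shift the range severalfold, and in spot tests a tenth of a panel can become about seven tenths. Your wells depend on the same first encounter between particle and cell.

Your checks do not make the batches equivalent. Ordinary sequencing misses methylation, which is the suspected cause, CsCl leaves DNA modifications in place, and annotations do not tell you which methylases are active. Here is what I would do.

1. Prepare fresh L3 and L8 stocks from one purified plaque and label them as separate reagents.
2. Titre both on one reference strain. Run them on the same plates at equal phage dose and cell density, in triplicate, with untreated controls. Fix thresholds for strong, partial and absent suppression beforehand.
3. Count the isolates suppressed by each stock, a and b, and by both, c. Report both counts and the Dice similarity, 2c/(a + b).
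4. When planning follow-up work, use any other phages grown on both L3 and L8 to judge the likely direction and size of the change. Without them, allow for anything from fewer than four isolates to well over half the panel.
5. If the stocks disagree, gradient purify both and repeat to exclude soluble inhibitors such as bacteriocins. Sequence both fresh stocks, looking for mutations and host prophages.
6. Plate dilutions on affected isolates, because suppression need not mean replication. Efficiency of plating is the titre on the isolate divided by the titre on your reference.
7. Grow each stock on the opposite host and screen again. A range that tracks the latest host points to a reversible, non-genetic effect. Compare native DNA modifications before calling it methylation.

The large shifts are known from concentrated spots in a narrow setting, so yours may be small, particularly if the unaffected isolates lack the receptor. The 36 you planned to skip are the only ones that can reveal a broader range.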